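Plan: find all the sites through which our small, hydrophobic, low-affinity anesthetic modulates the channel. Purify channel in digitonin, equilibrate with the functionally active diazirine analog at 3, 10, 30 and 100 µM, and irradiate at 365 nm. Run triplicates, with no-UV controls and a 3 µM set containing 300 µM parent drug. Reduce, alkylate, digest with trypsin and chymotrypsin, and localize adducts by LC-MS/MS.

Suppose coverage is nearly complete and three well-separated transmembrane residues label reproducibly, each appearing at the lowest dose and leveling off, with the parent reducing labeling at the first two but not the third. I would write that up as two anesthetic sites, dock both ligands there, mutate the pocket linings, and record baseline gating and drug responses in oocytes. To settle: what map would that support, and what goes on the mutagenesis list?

The interpretation turns on what failed competition means at the third residue. Protection at the first two supports binding of the parent there, although allosteric protection remains possible. Absence of protection is weaker evidence, because it is informative only if the parent would have occupied enough of that pocket to exclude the probe.

That condition has not been established. The parent binds weakly, and a hundredfold excess says little about occupancy. As a rough illustration, a dissociation constant of 1 mM would leave the pocket only about a quarter occupied at 300 µM, even before competition from the analog. Partitioning into digitonin micelles could lower the free concentration further. Moreover, the parent exchanges reversibly while adducts accumulate permanently during irradiation. A real anesthetic site could thus show little protection, particularly if the analog binds it tightly.

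The main alternative is incidental labeling from the detergent surrounding the transmembrane surface. However, such labeling should generally keep rising with dose and spread across exposed residues. This adduct is localized, reproducible, present at the lowest dose and saturating, just like the other two. A shared plateau could reflect limited probe solubility, but that would weaken the saturation argument for all three residues. The third pocket could also be specific to the analog or functionally silent, which mutagenesis can test. Nearly complete coverage makes missed peptides a minor concern, and the wide separation argues against two residues belonging to one pocket. Discarding the third therefore risks omitting a modulatory site from a study intended to find them all.

The map should show three candidate sites, two with evidence of parent competition and one whose occupancy by the parent is unresolved. Dock both ligands at all three, and put all three labeled residues and their pocket linings on the mutagenesis list, recording baseline gating and responses to both compounds. It is fairly certain that exclusion would be premature, although whether the third site mediates modulation remains open.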